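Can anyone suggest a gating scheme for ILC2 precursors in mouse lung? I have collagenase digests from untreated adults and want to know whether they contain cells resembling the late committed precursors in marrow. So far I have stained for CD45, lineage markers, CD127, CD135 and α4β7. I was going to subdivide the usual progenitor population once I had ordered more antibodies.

**Accepted answer:** Within live CD45⁺ singlets, look for Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, accepting any α4β7 intensity. Marrow precursors turn α4β7 down as they acquire IL17RB, so subdividing the usual α4β7⁺ population loses most of the late stage. Excluding IL18Rα⁺ cells also loses it, because that receptor remains through commitment until after ST2 is expressed.

Lung has similar cells, but their identity is more presumptive. Revalidate there with fluorescence-minus-one controls, backgate to see what an α4β7 requirement would remove, and test whether sorted cells produce ILC2s.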